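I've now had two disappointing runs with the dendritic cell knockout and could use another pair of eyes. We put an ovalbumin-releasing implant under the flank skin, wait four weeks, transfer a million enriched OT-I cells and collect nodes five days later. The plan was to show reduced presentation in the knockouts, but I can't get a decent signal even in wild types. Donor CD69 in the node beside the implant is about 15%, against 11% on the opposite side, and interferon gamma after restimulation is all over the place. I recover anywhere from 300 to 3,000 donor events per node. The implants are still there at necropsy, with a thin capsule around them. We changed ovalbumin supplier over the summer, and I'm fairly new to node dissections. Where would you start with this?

I'd start with the readout and what you're comparing it against. CD69 peaks within about a day of antigen encounter and falls as cells divide, so day five can miss a good response. Interferon gamma after restimulation is an indirect measure of presentation, and noisy with so few cells. Label the OT-Is with 5 µM CellTrace Violet and measure division and CD44 at 60 to 72 hours instead.

The opposite node isn't a safe negative control. Responding cells recirculate, and antigen may have spread over four weeks, so both sides could be positive. Gate donors by congenic marker and compare the percentage divided with that in the same node from mice carrying blank implants for the same time.

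After that, I'd consider these, in order.

- The implant may have little antigen left to release by four weeks, even though it looks intact. Compare fresh and old implants, and measure release from explants by ovalbumin ELISA. If it has run down and division is poor, transfer earlier or increase the loading.
- Your tenfold range in recovery could come from injections or dissection. Low donor frequency in the spleen too points to the injection, while low total node cellularity points to dissection. Take the inguinal, axillary and brachial nodes separately, use counting beads and acquire the whole sample. A practice mouse given Evans blue at the implant site will show which nodes drain it.
- The new ovalbumin could differ in endotoxin, aggregation or free peptide. Compare lots if the other controls point that way, then stick to one low-endotoxin batch. Free peptide matters especially because it bypasses processing and could hide a knockout defect.

Before using more knockouts, run one wild-type pilot with three mice per group: four-week blank implants, ovalbumin implants in place for three to seven days, four-week ovalbumin implants, and a positive control given 20 µg ovalbumin with adjuvant under the flank skin. Give them all a million labelled cells from the same preparation.

If only the four-week and blank groups stay undivided, antigen supply is the problem. If the injected control works but neither ovalbumin implant does, look at loading and release. If the control fails too, test the OT-Is with SIINFEKL in vitro to separate bad cells from bad protein. If both sides divide more than in blank controls, the assay works, and an earlier harvest or FTY720 after homing can show where recognition begins.

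For the knockout comparison, choose conditions where wild types show only partial division, since OT-Is are sensitive enough for saturating antigen to mask a real defect.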